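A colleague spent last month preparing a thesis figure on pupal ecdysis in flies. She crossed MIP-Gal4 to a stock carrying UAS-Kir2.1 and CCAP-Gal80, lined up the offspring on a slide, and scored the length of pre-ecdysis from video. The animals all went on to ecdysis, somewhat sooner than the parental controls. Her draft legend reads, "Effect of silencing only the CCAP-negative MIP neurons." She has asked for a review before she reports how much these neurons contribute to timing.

The word "only" is not supported by this genotype. Gal80 protects a cell to the extent that it can block the Gal4 present, and CCAP-Gal80 does not fully block MIP-Gal4 in the CCAP neurons of abdominal neuromeres 1–4. Burs-Gal80 and Pburs-Gal80, made from genes that those neurons also express, suppress the driver there. The most useful revision is to repeat the experiment with one or both.

She may reply that her animals ecdysed, and did so early. Both can happen despite the leak. These neurons trigger the switch, so residual Kir2.1 should push it later, and her figure may understate the acceleration. That bias is an expectation whose size is unknown.

I would ask for the following work.

First, she should tabulate the spared cells by segment and marker. The decisive ones, in neuromeres 1–4, contain allatostatin CC and both bursicon subunits as well as CCAP and MIP.

Second, she should choose among Gal80 lines for those markers by their performance against MIP-Gal4. Success against CCAP-Gal4 does not settle this. Either bursicon line is a good start, and Pburs is the more restricted.

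Third, she should state what the replacement misses. CCAP/MIP neurons in neuromeres 8–9 are mapped as bursicon-negative and should remain silenced. To spare them too, she could carry CCAP-Gal80 alongside the bursicon line, an untried pairing that she must verify.

Fourth, she should substitute UAS-mCD8-GFP for Kir2.1 and stain each genotype at the age she films. In each relevant segment, she needs CCAP without GFP in the spared cells and continued GFP in the targets. This matters because the preference for bursicon lines comes from qualitative larval staining.

Finally, she should score each Gal80 genotype beside animals lacking Gal80 and both parental controls. The images will help her tell incomplete suppression from differences in which cells are covered.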